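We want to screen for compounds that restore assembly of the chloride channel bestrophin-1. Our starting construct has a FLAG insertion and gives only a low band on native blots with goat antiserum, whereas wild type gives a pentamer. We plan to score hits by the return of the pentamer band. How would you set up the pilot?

Begin by finding out whether there is a defect to rescue. Your antiserum may bind loose mutant subunits well and mutant pentamers poorly, in which case hits could merely alter epitope exposure. Probe replicate native blots from a single lysate with the antiserum and anti-FLAG, optimizing each and including untagged and functional tagged controls. Since pentamers can escape both antibodies, also patch-clamp calcium-activated chloride currents alongside wild-type and mock-transfected cells. Start screening if both probes find only subassemblies and current is reduced. Otherwise, resolve the discrepancy or choose another construct.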